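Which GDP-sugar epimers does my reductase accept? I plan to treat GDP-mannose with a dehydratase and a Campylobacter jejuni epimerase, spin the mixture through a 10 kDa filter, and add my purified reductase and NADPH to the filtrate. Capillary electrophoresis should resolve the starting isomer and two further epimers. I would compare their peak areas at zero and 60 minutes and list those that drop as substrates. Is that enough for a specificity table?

Your table could list three substrates where there is only one. When a reductase consumes one epimer, the others can shrink too, even after filtration. Leftover epimerase is the likely but untested cause; spontaneous change or activity in the reductase preparation is also possible.

Follow products instead, starting within 5 minutes, against a control without reductase. Offer the starting isomer in a reaction never given epimerase. Products unique to the full mixture implicate the other epimers, so narrow those down with a more selective epimerase if possible. List only isomers you can tie to a product.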